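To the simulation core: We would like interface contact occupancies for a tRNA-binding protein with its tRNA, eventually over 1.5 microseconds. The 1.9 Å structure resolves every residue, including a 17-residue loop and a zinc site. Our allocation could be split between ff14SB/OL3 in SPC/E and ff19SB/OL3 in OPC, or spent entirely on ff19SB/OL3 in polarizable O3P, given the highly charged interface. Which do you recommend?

Poor starting coordinates are normally our first concern, but your complete, high-resolution structure puts that to rest.

The second option tries to improve electrostatics by replacing just one side of a balanced system. Changing how water attracts a solute also changes how well the solute holds itself together, so relief from overly sticky contacts may come with structural damage. Your loop and zinc site could give way, lowering occupancies and suggesting a looser complex than really exists.

O3P with ff19SB/OL3 can indeed disorganize the protein within hundreds of nanoseconds, probably by this route. We therefore recommend the split. Keep both halves, because OPC may preserve a complex for 500 ns and still disrupt an intricate RNA fold afterward. Interface loss is also possible, though less well documented. SPC/E may be safer for a tRNA's 2′-OH tertiary contacts.

We would bond or restrain the zinc, match the ions to each water, and run four 500 ns replicas per model before extending. Throughout, we would track interface and tRNA tertiary contacts and inspect any extra motion for unraveling. You would receive occupancies from both models, calculated with identical hydrogen-bond criteria.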